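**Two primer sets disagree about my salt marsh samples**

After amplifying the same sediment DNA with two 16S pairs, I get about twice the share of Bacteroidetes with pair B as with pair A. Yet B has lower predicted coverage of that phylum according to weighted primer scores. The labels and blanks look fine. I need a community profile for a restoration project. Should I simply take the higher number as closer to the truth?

**Best answer:** Read shares reflect how well each group amplifies relative to everything else in the tube. A poorly covered phylum can therefore overshoot if its competitors fare worse, and either number could be wrong.

Quantify Bacteroidetes, your other major groups and total bacteria by qPCR in the same replicated extracts. Divide each group's read fraction by its qPCR fraction, and prefer the pair with ratios nearest one, taking surpluses as seriously as deficits. Since qPCR is imperfect, verify large conflicts with a mock community. Try unweighted mismatch totals too, as they may fit your reads better, although evidence is sparse.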